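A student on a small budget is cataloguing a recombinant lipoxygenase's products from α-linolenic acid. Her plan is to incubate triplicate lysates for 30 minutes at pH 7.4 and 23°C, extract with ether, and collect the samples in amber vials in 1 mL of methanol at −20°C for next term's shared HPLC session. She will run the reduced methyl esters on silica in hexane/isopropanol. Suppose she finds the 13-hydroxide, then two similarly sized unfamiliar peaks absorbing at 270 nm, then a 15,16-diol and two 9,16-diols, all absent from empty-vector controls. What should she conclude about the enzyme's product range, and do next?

The 13-hydroxide is straightforward evidence of 13-lipoxygenase activity, but the later peaks need not each be an enzyme product. Their absence from empty-vector controls shows only that the enzyme was needed somewhere upstream, since those controls contain no reactive products to decompose.

A second oxygenation could give 9,16-diols after reduction, but would not readily explain the 15,16-diol. Together, the three suggest hydrolysis of an unstable allylic 15,16-epoxide, with water attacking either beside the oxygen-bearing C16 or at the far end of a conjugated triene. Such an epoxide could arise through a 16-hydroperoxide, perhaps more readily as oxygen or fresh substrate runs low during the 30 minutes.

Any epoxide surviving extraction would then meet a vast excess of methanol, with little competing water and months in which to react. Attack at C9 would give two 9-methoxy-16-hydroxy isomers in similar amounts, absorbing near 270 nm and eluting from silica between the hydroxide and the diols. That matches the unfamiliar pair, and neither amber glass nor −20°C would reliably prevent it. Ketodienes also absorb in this region, but should generally elute ahead of the hydroxide and would not survive borohydride, if that was the reductant. Methanol adducts are therefore the likeliest reading, although survival of the epoxide through the aqueous incubation is uncertain.

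She should record 13-oxygenation and probable epoxide formation, treating the diols as likely hydrolysis products and withholding the pair from the catalogue as suspected storage artefacts. Shortly before her next HPLC slot, she should repeat the incubation and immediately divide the cold ether extract between methanol and ethanol, leaving both to react before the usual work-up. If the pair shifts retention in the ethanol portion while the hydroxide and diols stay put, the solvent has been incorporated, and she has inexpensive evidence that the enzyme makes a reactive epoxide.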